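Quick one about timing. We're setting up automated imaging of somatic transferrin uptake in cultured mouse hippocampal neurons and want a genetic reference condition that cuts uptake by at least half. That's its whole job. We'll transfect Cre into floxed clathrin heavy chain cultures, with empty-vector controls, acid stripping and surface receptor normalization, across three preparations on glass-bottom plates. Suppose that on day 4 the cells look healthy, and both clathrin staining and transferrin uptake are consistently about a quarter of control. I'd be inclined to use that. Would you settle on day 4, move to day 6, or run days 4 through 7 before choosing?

Uptake at a quarter of control is a 75% reduction, and the reference only has to deliver 50%. The remaining signal could double before the condition stopped doing its job, so the margin is comfortable if it holds across all three preparations.

Why do people often wait longer after Cre? Excision stops new transcription but leaves existing protein, and neurons cannot dilute that protein by dividing. Long waits make sense when depletion is being inferred from elapsed time, or when the experiment requires almost no clathrin. Here both the protein and its function would have been measured directly, and residual clathrin is acceptable.

Could the low signal be misleading? Transferrin is a standard reporter because its receptor enters mainly through clathrin-coated pits, and that remains true at the neuronal soma. Questions about clathrin-independent vesicle retrieval at synapses do not bear on this measurement. Acid stripping deals with ligand left on the surface, while receptor normalization accounts for changes in how much receptor is available. General sickness could suppress uptake too, but healthy cells with a matching loss of clathrin give little reason to suspect it.

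What about the low transfection efficiency typical of neurons? Untransfected cells mixed into the analysis would pull the result toward control. They could hide an effect, but they could not create this one, and the observed reduction already includes any such dilution.

Would later days offer anything useful? Day 6 might lower uptake further, but it would also give the loss of an essential protein two more days to harm the cells. Shrinking or detaching somata would make automated segmentation less reliable. A series from days 4 through 7 would describe the depletion kinetics at the cost of more cultures and imaging, yet you would still have every reason to choose the earliest healthy day that meets the target.

If the three preparations look as you describe, settle on day 4 and start building the imaging pipeline around it.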